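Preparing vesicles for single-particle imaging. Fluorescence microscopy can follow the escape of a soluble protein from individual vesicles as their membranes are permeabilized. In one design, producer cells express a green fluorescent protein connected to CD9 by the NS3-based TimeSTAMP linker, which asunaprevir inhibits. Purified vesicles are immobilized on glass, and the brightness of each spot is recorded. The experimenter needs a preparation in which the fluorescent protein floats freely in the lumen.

Such vesicles should be produced without inhibitor. The linker apparently cuts slowly enough for cargo to be packaged, whereas drug-grown vesicles retain tethered cargo despite washout and days of incubation. Harvest at about 48 hours and consider cleavage finished upon isolation.

Both forms fluoresce, so brightness cannot establish release. Instead, immunoblot equal particle numbers against a preparation made in 3 µM asunaprevir. Because this guidance derives from CD63 and Cre, also compare samples before and after 24 hours at 37 °C. A DnaB mini-intein (C1A, S155D) may supply more soluble protein.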